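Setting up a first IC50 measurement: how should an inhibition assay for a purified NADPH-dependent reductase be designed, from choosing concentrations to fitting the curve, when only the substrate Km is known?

Start with substrate at Km, which gives balanced sensitivity to different inhibition mechanisms, and 100 to 150 µM NADPH, checking that doubling it barely changes the rate. Follow A340 at constant temperature, choosing the lowest enzyme concentration that gives reliable linear slopes within about 10% substrate consumption.

Test ten threefold inhibitor dilutions from 100 µM in triplicate, with 1% DMSO throughout and 0.01% Triton X-100 to discourage aggregation. Preincubate enzyme, NADPH and inhibitor for 15 minutes, then add substrate. Include uninhibited, no-enzyme and no-substrate controls, plus a reference inhibitor if available. If slow turnover requires NADPH fluorescence, a quenching inhibitor can obscure the small slopes, even when Km measured well. Unless those slopes clearly exceed inhibitor-matched no-enzyme blanks, stop the reactions and quantify product by GC-MS or LC-MS.

Fit blank-corrected percent activity against log concentration with a four-parameter logistic, recentre the range if either plateau is missing, and repeat on three days. If the IC50 approaches the enzyme concentration, use less enzyme or fit the Morrison equation.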